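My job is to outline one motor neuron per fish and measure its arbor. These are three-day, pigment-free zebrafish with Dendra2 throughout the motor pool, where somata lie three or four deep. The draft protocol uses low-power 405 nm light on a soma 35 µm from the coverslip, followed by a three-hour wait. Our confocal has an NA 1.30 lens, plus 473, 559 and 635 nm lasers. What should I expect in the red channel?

Shadowing by melanophores would be the first worry, but these fish have no pigment.

What bothers me more is that I'm choosing a target from an optical section while the treatment goes through the full thickness. If one beam can switch a molecule by itself, it can switch molecules anywhere in its cone. Dimming it slows the reaction at the target as well, so I'd just expose for longer.

I should therefore expect my neuron plus some of those over and under it. Their axons may leave the cord together, and I could easily measure several overlapping arbors as one large one. My branch counts would run high.

I can avoid buying anything, because primed conversion doesn't require beam-separating optics with this lens and visible red light. Blue creates an intermediate lasting milliseconds, and red finishes the job, which is probably why the effect gathers at their common focus. At my depth, I'd estimate a zone between 4 and 8 µm thick, though that rests on gels.

I'll set 473 nm to 2–4 µW and 635 nm to 1–2 mW with a meter at the sample. Both will scan together at 2 µs per pixel, over a 4–5 µm circle inside the soma, with 559 nm checks between bouts. If it's dim after a minute, I'll add time and leave the blue alone to limit bleaching. I'll trace only fish with a lone red soma in side view.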